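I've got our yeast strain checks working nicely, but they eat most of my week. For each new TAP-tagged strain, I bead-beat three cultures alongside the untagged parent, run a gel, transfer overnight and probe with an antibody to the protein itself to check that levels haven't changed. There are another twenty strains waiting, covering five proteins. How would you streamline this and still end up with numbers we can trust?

I'd switch to alkaline lysis and one gel per protein, but first check for a bias: the protein A in a standard TAP tag binds IgG, especially rabbit, so tagged strains can give extra signal regardless of your antibody's specificity.

Probe a tagged strain and the parent with nonimmune IgG matching your primary's species, isotype and concentration, then your usual secondary. A band at the fusion's size means your existing ratios are probably inflated. Try blocking and probing with 0.1 mg/mL human IgG and a secondary cross-adsorbed against human, then repeat the control. If the band persists, use a chicken IgY primary or Fab reagents.

Once that's clean, the backlog should take about a week:

- Grow three independent cultures per strain to an OD600 of 0.6 to 0.8, grouped by protein with a shared parent triplicate. Freeze pellets of 2.5 OD units.
- Incubate each in 200 µL of 0.1 M NaOH for five minutes, spin, and heat the pellet in 50 µL of SDS sample buffer at 95°C for three minutes. Compare with bead-beating once per protein.
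- Load about 6 µL per lane on a 26-well precast gel. That fits four strains and the parent in triplicate, plus a four-point dilution series to confirm linearity.
- Use a 7 to 10 minute semi-dry transfer. The tag adds about 20 kDa, so check once that it gives the same tagged-to-parent ratio as overnight transfer.
- Detect by fluorescence and normalize to total protein. Set your acceptance range beforehand, say 0.7 to 1.4 times the parent, and repeat only borderline strains.

A tag can also weaken blot signal at normal abundance, so before rejecting a strain, especially one with a smeared band, cut off the protein A at the tag's TEV site. Bead-beat strain and parent without SDS, heat or cysteine-alkylating inhibitors, incubate each with and without TEV, and compare the fully cleaved samples. The calmodulin-binding peptide stays attached, so some bias could remain.

If you have a proteomics core, targeted mass spectrometry is a good alternative, and my choice if the IgG binding won't go away. Measuring two or three native peptides per protein avoids both antibody and transfer biases, though 75 or so samples will cost more than five gels.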